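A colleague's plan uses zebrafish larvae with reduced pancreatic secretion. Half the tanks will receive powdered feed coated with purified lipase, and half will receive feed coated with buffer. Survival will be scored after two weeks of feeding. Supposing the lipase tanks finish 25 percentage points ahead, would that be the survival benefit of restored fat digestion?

That result would measure the benefit of the whole supplement, which supplies protein as well as activity. In pectinase-null leaf beetle larvae, inactive protein alone partly restores survival. Whether fish respond similarly needs checking, so pilot buffer against albumin at the lipase mass. Then run buffer, lipase, confirmed inactive boiled lipase and albumin together, matching protein masses and coating. Albumin's advantage over buffer estimates the general protein benefit. Add tanks if the pilot points to narrower gaps, and credit fat digestion only with the advantage of active over boiled lipase.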